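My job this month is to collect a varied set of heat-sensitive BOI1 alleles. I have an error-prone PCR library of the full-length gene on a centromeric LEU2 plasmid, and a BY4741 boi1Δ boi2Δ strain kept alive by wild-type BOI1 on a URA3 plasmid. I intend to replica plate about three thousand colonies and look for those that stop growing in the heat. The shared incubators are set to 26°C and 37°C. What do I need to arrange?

I need an incubator at 35°C. My instinct is that 37°C would catch everything a milder plate catches, but in this very system some full-length BOI1 mutants grow at 26°C, fail at 35°C and grow quite well at 37°C. With the shared incubators I would throw those away as healthy. The rise in the lipid PI(4,5)P2 at 37°C might compensate for their defects, though another heat response could be responsible. My plan is the same either way.

First I'll shuffle out the wild-type plasmid on 5-FOA at 26°C. Then I'll replica plate at 26°C and 35°C, checking the actual temperature with a thermometer, and score after two days. Anything that grows at 26°C and fails at 35°C stays in the collection, even if it grows at 37°C.

To describe each keeper, I'll spot identical serial dilutions beside the parent on matched plates at 35°C and 37°C for two days. The alleles will stay on their plasmids, since attempts to integrate such alleles fail. Today I'll book the spare incubator and set it to 35°C.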